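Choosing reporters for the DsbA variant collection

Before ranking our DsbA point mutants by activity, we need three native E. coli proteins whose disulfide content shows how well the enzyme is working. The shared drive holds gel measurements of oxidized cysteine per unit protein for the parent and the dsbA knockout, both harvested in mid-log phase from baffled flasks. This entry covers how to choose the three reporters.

These measurements reflect both DsbA activity and background oxidation during aerated growth. Even with identical shaking, good reporters can look unresponsive and dead variants can look active.

1. Regrow parent and knockout in completely filled, sealed screw-cap tubes, because limiting oxygen suppresses that background.
2. Grow a shaken pair alongside to see what aeration hides, since evidence across strains is limited.
3. Within each condition, divide the parent's label-to-protein ratio by the knockout's to measure dependence.
4. Choose reporters with large, reproducible differences in sealed tubes, and rank variants there too, since the contrast may fade in air.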